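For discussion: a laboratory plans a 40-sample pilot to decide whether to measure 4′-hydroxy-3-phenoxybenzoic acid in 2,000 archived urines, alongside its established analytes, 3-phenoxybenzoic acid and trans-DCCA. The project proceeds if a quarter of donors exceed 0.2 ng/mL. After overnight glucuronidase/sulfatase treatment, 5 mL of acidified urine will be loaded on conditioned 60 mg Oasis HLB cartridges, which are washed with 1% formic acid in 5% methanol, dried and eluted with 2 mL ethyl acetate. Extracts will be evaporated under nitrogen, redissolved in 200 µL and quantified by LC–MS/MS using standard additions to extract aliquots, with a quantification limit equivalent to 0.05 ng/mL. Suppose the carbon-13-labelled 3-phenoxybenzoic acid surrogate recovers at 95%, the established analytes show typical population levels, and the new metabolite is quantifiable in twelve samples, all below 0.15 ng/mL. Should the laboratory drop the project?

The threshold requires ten of forty donors above 0.2 ng/mL, and none reached it. Sampling error is an implausible explanation, and the quantification limit is adequate. Yet twelve samples contain at least 0.05 ng/mL as measured, so a recovery of 25%, for illustration, would put all twelve at or above the threshold. The decision depends on recovery.

Ion suppression is covered by the standard additions, but additions to finished extracts cannot reveal earlier losses. Typical levels of the established analytes argue against an unusually unexposed population or a generally spoiled archive. Acidification should keep the new metabolite neutral and retained, and 5% methanol is unlikely to wash it away. Incomplete sulfate cleavage or oxidation is possible, although digestion is overnight, evaporation is under nitrogen, and nothing specifically points to either.

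Elution is less secure. Besides making HLB wettable, its pyrrolidone units accept hydrogen bonds and can hold phenols strongly. Drying removes water that would compete for those sites, and ethyl acetate cannot donate hydrogen bonds to displace the analyte. The new metabolite has a phenolic hydroxyl that both established analytes and the surrogate lack. A mere 2 mL could therefore recover 95% of the surrogate while leaving much of the target on the cartridge. That loss is unproven, but none of the existing controls would detect it.

The laboratory should not drop the project yet. It should spike pooled hydrolysed urine with the metabolite itself at 0.2 ng/mL before and after extraction, subtract the unspiked background, and analyse a subsequent methanol elution separately. Poor recovery would call for correcting the extraction and repeating the pilot, whereas high recovery would justify dropping the project. Confidence is high that this check is needed, but whether corrected concentrations would meet the criterion remains open.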